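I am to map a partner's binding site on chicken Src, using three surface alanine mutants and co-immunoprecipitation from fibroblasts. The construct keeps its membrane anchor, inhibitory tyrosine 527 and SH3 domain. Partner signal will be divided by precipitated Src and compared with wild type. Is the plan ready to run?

Uneven expression is the obvious worry, but normalising to bait covers that. What bothers me is assuming that each mutation has just one consequence. When functions are coupled, several can fail together while I blame only one. HIV integrase mutants intended to shed RNA also shed a host protein, so RNA's role gets overstated.

My mutants might become more phosphorylated at Y527, close up and release the partner, and I would report a false contact. I can only suspect this for Src, but in GEF-H1, S399A does lose IKKε binding through increased phosphorylation at distant, inhibitory S886.

So I'll expand to eight constructs: wild type, unphosphorylatable Y527F, and each candidate on both. I'll blot the precipitates for phospho-Y527 too, and compare doubles with Y527F alone. If phosphorylation rises in a single mutant and its double binds again, I'll record that residue as probably regulatory, and won't call it necessary for binding.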